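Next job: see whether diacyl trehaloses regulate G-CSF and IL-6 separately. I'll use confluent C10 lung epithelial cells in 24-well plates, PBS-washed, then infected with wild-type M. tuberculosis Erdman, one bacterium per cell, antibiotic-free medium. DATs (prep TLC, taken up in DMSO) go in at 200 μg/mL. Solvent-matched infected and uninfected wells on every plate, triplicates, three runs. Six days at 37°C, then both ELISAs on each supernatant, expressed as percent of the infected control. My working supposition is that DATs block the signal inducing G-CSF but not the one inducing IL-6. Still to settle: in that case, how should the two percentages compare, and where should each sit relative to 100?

Because each cytokine is scaled to its own infected, solvent-matched control, 100 means that DATs had no effect, whatever the absolute concentrations.

The main alternative to consider is cell loss. Your dose is roughly 200 μM of an amphipathic lipid for six days, so some toxicity is conceivable. However, both cytokines come from the same monolayer, and enough killing to cut G-CSF substantially should pull IL-6 down too. Preserving IL-6 would require a compensating rise in output per surviving cell, which is a less likely coincidence. Toxicity would mainly complicate a result in which both fell, and inspecting the monolayers at harvest would reveal loss on that scale.

If your supposition holds, the G-CSF percentage should be well below 100 and clearly lower than the IL-6 percentage, which should stay near 100. Complete blockade of induction would bring G-CSF down to about the uninfected value, which need not be zero. For example, if infection raises it fivefold, the floor is about 20%. Your uninfected wells will set that floor and confirm that IL-6 was induced in the first place. A similar fall in both would not support separate regulation.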